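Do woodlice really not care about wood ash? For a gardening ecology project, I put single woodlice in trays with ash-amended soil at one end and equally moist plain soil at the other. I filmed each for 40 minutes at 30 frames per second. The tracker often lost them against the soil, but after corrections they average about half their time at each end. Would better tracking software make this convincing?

The detail that stands out is the 40 minutes. A newly moved animal may sit still or wander, while a preference expressed through its eventual resting place has yet to appear. Better tracking, or more woodlice, would only sharpen your estimate of that opening period. Even a tight confidence interval would leave strong later avoidance possible.

Run the trays for about 24 hours, keeping both ends equally moist and using infrared at night. Take a photograph every 15 minutes and score it by eye, which also gets around the dark soil. Leave out a narrow boundary strip. For each woodlouse, calculate 100 × ash sightings / (ash sightings + plain sightings), then compare those values with 50% using a Wilcoxon signed-rank test. Use more than 16 animals if you can.

This advice rests on toads, so check the timing for woodlice. Confirm that they visit both ends, plot hourly and cumulative percentages, and keep going if the estimate drifts. Until then, describe your result as no avoidance detected within 40 minutes, with longer-term preference unresolved.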